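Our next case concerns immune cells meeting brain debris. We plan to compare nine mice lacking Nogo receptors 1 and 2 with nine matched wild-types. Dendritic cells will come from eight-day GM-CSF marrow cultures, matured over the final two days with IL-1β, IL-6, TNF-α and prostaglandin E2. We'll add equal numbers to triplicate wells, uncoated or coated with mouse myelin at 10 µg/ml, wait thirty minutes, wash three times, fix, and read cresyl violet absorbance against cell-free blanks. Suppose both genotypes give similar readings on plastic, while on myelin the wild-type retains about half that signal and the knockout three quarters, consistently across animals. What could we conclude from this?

Cresyl violet reports stainable material left in the well, mainly cellular nucleic acid, so it should follow retained cell number. Myelin can bind some dye too, but this coating is slight and identical for both genotypes. Background could shift the fractions, so the blanks should include coated wells, but it cannot create a genotype gap. Nor is ingested myelin likely to add enough stain in thirty minutes to make knockout wells half again as dark. Larger or more RNA-rich knockout cells would also read higher on plastic.

The more substantial question is whether the knockout cultures develop differently, since GM-CSF yields a mixture of dendritic and macrophage-like cells that differ in stickiness. To explain your result, though, that mixture would have to shift considerably while leaving adhesion to plastic unchanged. That is possible but unlikely with matched culture conditions, and staining for CD11c, MHC II and CD86 would readily document it. If the receptors played no part and myelin merely masked the plastic, both genotypes should fall by about the same amount.

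You could therefore reasonably conclude that myelin reduces adhesion of these matured dendritic cells relative to plastic, and that Nogo receptors 1 and 2, individually or together, contribute to that reduction. Deleting them removes about half the deficit, from 50% to 25%. The remainder could reflect other receptors or simply a less adhesive surface. The experiment does not identify which receptor or myelin ligand matters, or establish how the cells are retained in injured brain.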